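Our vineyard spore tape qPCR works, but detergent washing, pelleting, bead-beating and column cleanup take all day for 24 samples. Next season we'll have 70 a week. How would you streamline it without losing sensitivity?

I'd drop the wash and pelleting and bead-beat the tape directly, then move cleanup to a 96-well format. Washing and decanting both lose spores, so sensitivity may even improve.

- Coil each tape, sticky side inward, in a 2 mL screw-cap tube preloaded with about 0.2 g of 0.5 mm zirconia beads. Do this at collection and freeze them for one weekly batch.
- Add 500 to 700 µL of your kit's lysis buffer, beat for two rounds of 45 seconds at about 6 m/s, heat at 65 °C for 10 minutes and spin hard.
- Transfer a fixed volume, avoiding any grease, to a magnetic bead or silica plate cleanup. Keep your current elution volume. Seventy samples plus controls fit on one plate and should take roughly half a day.

Magnetic beads are the better choice if adhesive clogs membranes or you lack a deep-well plate centrifuge. Beating and boiling in 5% Chelex is cheaper and quicker, but leaves more inhibitors, so it suits cleaner tapes.

Before switching, compare both methods on tapes spiked with about 10, 100 and 1,000 spores, with at least eight replicates at the lowest level. If your adhesive sheds clumps and recovery drops, beat more gently or keep the wash. Include field-exposed tape carrying dust and spray residue, and an internal amplification control. If that control runs late, try BSA at 0.4 µg/µL before diluting away your sensitivity.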